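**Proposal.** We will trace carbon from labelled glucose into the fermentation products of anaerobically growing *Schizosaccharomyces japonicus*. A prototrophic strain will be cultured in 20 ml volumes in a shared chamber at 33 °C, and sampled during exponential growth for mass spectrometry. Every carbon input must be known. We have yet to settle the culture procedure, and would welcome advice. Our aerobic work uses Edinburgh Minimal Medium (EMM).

**Review.** The natural move is to take a familiar recipe into a new condition. But reliability in the old condition doesn't establish reliability in the new one, and where others have made that move with conflicting results, only a local test can decide.

Here the move is taking EMM out of air. The yeast needs no added sterols, and can attain roughly aerobic rates in EMM at 37 °C. Results differ between laboratories, though, and neither temperature nor anything else has been shown to explain this. Should your cultures stall, you could spend the label on arrested cells and mistake their metabolism for that of growth.

Please add an unlabelled pilot in your chamber at 33 °C. Run each candidate medium with and without oxygen, starting chamber flasks from anaerobic precultures grown to the end of exponential phase in that medium. Yeast extract with supplements is too undefined for your tracing, but should be the positive control.

Keep EMM if growth is sustained. Otherwise, use yeast nitrogen base without amino acids, with 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Retain the supplements even for your prototroph, since that is the tested recipe, and count them among your unlabelled carbon inputs.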